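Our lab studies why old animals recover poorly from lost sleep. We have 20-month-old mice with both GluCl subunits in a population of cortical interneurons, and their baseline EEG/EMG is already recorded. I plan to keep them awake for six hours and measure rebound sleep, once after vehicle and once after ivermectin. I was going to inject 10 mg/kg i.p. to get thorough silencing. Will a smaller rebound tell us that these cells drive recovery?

Validate a lower dose in age-matched, β-only mice, and put those controls through the deprivation too. They should have identical surgery but will lack a working channel. At 10 mg/kg, ivermectin alone can promote waking and suppress NREM and REM sleep, which could pass for a weakened rebound.

Try 5 mg/kg first, as half that may be ineffective even with both subunits. Support for these doses is sparse, and old mice may differ. Compare a 24-hour control baseline with at least 48 hours after dosing. Accept the dose only if no state shifts and the confidence intervals rule out changes of the size that interests you. Then confirm by electrophysiology that it silences your interneurons on the second day.

Next, run both groups with vehicle followed by ivermectin, matching the circadian times of injection and deprivation. Record for four days and score each light and dark phase separately. A dose that spares ordinary sleep might still alter recovery.

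Your answer is the ivermectin-minus-vehicle change in rebound in two-subunit mice, less that change in controls. Test it with the group × treatment interaction.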